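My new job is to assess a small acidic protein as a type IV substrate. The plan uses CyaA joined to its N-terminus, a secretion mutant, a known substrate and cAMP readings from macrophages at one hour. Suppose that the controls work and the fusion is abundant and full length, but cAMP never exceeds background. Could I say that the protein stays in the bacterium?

Most people would worry about poor expression, but an abundant, intact fusion disposes of that. What bothers me is having only one altered form to go on, since added bulk can disrupt contacts without lowering the amount present. In Toxoplasma, a fluorescent degradation tag can so weaken a kinase's role in gliding, probably through size, that depleting it changes nothing and it seems dispensable.

CyaA might similarly disable delivery before my experiment begins, and I'd blame the protein for the construct's failure.

I could only say "inconclusive". Some substrates enter efficiently only with C-terminal CyaA, and neither the usual C-terminal signal nor a shared domain tells me which. I'll make that fusion too, check its expression, and run both in wild type and mutant. If both stay negative, I'll write "translocation not detected", giving the orientations and sampling time.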